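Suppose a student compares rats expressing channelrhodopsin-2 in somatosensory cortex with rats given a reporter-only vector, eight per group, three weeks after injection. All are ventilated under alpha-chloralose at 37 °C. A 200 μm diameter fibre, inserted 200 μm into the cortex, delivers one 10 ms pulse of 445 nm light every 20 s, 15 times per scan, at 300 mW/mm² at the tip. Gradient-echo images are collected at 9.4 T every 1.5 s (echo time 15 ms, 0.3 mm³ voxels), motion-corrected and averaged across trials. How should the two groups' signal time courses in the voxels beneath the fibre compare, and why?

My first concern is heating, since light can change the gradient-echo signal without any opsin. The tip area is 0.031 mm², so it delivers about 9.4 mW, or 94 μJ per pulse. If one voxel absorbed all of that, it would warm by roughly 0.1 °C, shifting the water resonance by about 0.4 Hz, which does very little over a 15 ms echo time. The tissue touching the tip warms more, but cools quickly. An appreciable artefact would need sustained warming of around a degree, and the average power here is only 5 μW.

I also wonder whether one pulse is too brief to detect. However, this irradiance far exceeds what channelrhodopsin-2 needs, so many neurons should fire together. Alpha-chloralose preserves neurovascular coupling well, and the vascular response lasts seconds, long enough to sample every 1.5 s and average over 15 trials.

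I therefore expect a positive BOLD transient in the channelrhodopsin rats, roughly one to a few percent, peaking around 3–5 s and recovering before the next pulse. Evoked activity raises blood flow more than oxygen consumption, lowering deoxyhaemoglobin and lengthening T2*. The reporter-only rats should stay essentially flat, because the light neither drives their neurons nor heats them appreciably.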